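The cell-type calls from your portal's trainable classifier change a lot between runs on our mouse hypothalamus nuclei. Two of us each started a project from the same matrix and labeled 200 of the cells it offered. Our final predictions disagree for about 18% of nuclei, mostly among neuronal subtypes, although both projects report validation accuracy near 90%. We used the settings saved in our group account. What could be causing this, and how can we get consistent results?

Most likely, 200 labels are too few for the many neuronal subtypes in hypothalamus, so each project learned different boundaries from different cells. The scores don't contradict this: two models that are each 90% accurate can disagree on up to 20% of nuclei, and abundant, easy classes can hide poor subtype accuracy.

You may also be labeling subtypes differently. Export both label tables, then each label the same 50 disputed nuclei blind. If you often disagree, settle on marker definitions and merge subtypes you can't distinguish. If you agree, the models need more examples.

The third possibility is the saved settings, which I can't see from here. Check for an unfixed random seed, random rather than uncertainty-based selection, or too few features to resolve neurons. If selection targets a moderate uncertainty percentile, such as the 75th, remove doublets separately and switch to the most uncertain nuclei. That middle band can give lower accuracy than random picks, possibly because it skips rare subtypes and difficult boundaries. Training twice on identical labels will show whether the run itself adds variation.

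For the next attempt, pool your reconciled labels in one project and fix the seed, which makes runs repeatable but no more accurate. Classify broad types first, then neurons separately with their own variable genes and about 50 PCs. Aim for at least 15 to 20 examples per subtype, adding disputed nuclei first, and judge each subtype on a shared test set kept out of training.

If subtypes remain unstable, map to HypoMap or the Allen mouse brain atlas, and report low-confidence nuclei at the broader level.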